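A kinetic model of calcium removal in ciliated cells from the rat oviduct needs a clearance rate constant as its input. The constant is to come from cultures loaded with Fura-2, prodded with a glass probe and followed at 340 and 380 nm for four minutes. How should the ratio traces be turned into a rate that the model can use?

The two signals can fade unequally, making the ratio drift. Against a constant baseline, downward drift inflates the clearance rate and upward drift lowers it. Record four unstimulated minutes and inspect them with and without background subtraction. If meaningful drift survives subtraction, first try fitting D(t) = a·exp(−bt) to at least 10 seconds of pre-stimulus whole-field ratio, R. Omit the final frames, where calcium is generally still raised. Estimate clearance from R(t)·D(0)/D(t) only if the same fitting window predicts the rest of the unstimulated recording.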